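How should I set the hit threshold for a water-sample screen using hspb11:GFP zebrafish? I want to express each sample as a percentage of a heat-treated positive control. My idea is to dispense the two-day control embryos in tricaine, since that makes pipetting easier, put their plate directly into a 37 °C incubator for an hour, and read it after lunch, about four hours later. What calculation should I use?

Fix the control first, because routine tricaine during that hour abolishes the reporter's heat response. Your positive control would sit at baseline, and you would be dividing by noise.

Dispense and heat the embryos without anesthetic, and keep it out of the sample exposures too. Add it to every well just before reading, 4–5 hours after heating. Then calculate percent response as 100 × (sample − untreated mean) / (heated mean − untreated mean). Confirm that the two controls separate clearly, and set your threshold above the scatter of the untreated wells.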